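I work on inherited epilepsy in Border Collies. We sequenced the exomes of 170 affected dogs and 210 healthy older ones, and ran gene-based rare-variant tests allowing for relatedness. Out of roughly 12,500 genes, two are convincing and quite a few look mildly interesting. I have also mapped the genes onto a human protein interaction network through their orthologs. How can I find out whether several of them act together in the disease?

I would use HotNet2, and take most care over which genes receive heat. Very little heat reaches genes that begin with none, so what comes back is essentially the connected portion of your own shortlist. That list should reach beyond your two hits while remaining small.

1. Order all m tested genes from smallest p-value to largest. At each rank j, calculate m × p(j)/j. The q-value at rank i is the smallest of these numbers at that rank or any later one.
2. Among genes mapped to the network, select those with q < 0.5.
3. If that gives fewer than 20, select the 20 mapped genes with the smallest p-values. You will probably need this step. Poor q-values are no reason to stop, since a weak test can still put causal genes near the top.
4. Give the selected genes a heat of −log p and every other gene zero.
5. Run HotNet2 and present all four settings of its edge threshold, δ, noting which genes recur. There is no established way to pick one setting.
6. Examine the variants and carriers behind each reported gene, because a significant subnetwork can contain bystanders. Report either strong hit separately if it is isolated or unmapped.

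The tempting alternatives each cost you something. A false discovery rate (FDR) cutoff of 0.05 takes you back toward what you already know, and the program may fail with under 20 genes. Cutting where the local FDR curve bends can either miss most of the signal or flood you with noise. Heating the top 50 or 100 can leave fewer than half of the reported genes causal.

The rule comes from simulated exomes with closely connected causal genes, so its performance in dogs on a borrowed network is uncertain. To check, permute disease status in a way that respects relatedness, repeat the testing, selection and network steps, and see how often comparable clusters appear.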